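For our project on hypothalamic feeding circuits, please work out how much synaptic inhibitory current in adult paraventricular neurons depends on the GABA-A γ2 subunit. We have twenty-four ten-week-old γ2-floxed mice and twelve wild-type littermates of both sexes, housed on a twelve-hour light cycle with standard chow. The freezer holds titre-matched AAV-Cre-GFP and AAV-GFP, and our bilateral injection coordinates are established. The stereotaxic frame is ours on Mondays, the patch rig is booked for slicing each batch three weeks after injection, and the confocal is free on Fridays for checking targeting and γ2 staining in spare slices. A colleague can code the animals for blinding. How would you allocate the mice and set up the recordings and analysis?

The animals fall naturally into three groups. Floxed mice given Cre against floxed mice given GFP test the deletion, while wild-type mice given Cre reveal effects of Cre itself. That deals with toxicity, and the established coordinates and Friday imaging cover missed injections. Three weeks should allow substantial receptor turnover, although I cannot be certain, and the planned γ2 staining will show any gross persistence.

What concerns me more is the meaning of whatever current remains. Over those weeks, neurons could recruit γ3 or other receptor assemblies to synapses, so the deficit might understate what γ2 normally carries. Alternatively, a surviving current could simply reflect leftover γ2 in that cell, which tissue staining might miss. Kinetics alone would not separate these, but zolpidem should help, since it prolongs currents through most γ2 receptors and has little effect on those containing γ3 or no γ subunit.

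Shrinking events could also drop below detection and masquerade as reduced release, so amplitude alone would mislead. Charge per second is a better summary. Paraventricular cell types differ too, but sampling the same subregion across groups should limit that imbalance.

I will use twelve mice per group, balancing sex and litter, and inject six coded animals each Monday, two per group, staggering slicing evenly across groups. At a consistent time of day, I will record miniature IPSCs from four to six GFP-positive neurons per mouse at −70 mV, with high-chloride internal solution, TTX and glutamate blockers. My one addition is 1 µM zolpidem after baseline in the last cell of each slice, before gabazine confirms the currents. I will analyse charge per second, retaining silent cells, with mouse as a random effect, and treat amplitude, frequency and decay as secondary. The percentage reduction will be reported as the net loss after three weeks of deletion, with zolpidem-sensitive residual current indicating incomplete depletion.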